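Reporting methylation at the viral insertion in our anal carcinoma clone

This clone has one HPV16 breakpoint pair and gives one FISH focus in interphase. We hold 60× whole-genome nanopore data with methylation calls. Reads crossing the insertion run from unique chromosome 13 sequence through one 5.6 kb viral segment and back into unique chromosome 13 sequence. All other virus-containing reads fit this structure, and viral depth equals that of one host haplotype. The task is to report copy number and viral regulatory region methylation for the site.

Record one viral copy at chromosome 13 and assign the viral methylation calls directly to it. Dividing copies among arrangements with fiber-FISH and a single-cutter Southern blot is needed in multicopy lines, where shallow sequencing may find a virus-host array and overlook a virus-only one. Here, individual reads span the entire insert and all viral reads are accounted for, so those assays are unnecessary.

1. Build a reference containing the insertion allele and its flanks, and realign the reads with their methylation tags retained. This allows each molecule to align continuously through both junctions.

2. Document copy number as ploidy × viral depth / baseline host depth, measuring viral depth over the retained 5.6 kb only. Including deleted viral regions would pull the estimate down. Save a view of the spanning reads as the structural evidence.

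3. Keep primary alignments and apply the usual mapping and modification confidence thresholds. This prevents double counting and limits the influence of ambiguous calls.

4. At each CpG in the regulatory region, divide methylated calls by the sum of methylated and unmethylated calls, combining both strands. Because each cell contributes one viral template, this approximates the fraction of cells methylated at that position.

5. Give the number of informative reads beside each value. Only one homolog carries the insert, so coverage is below the genome-wide figure, and small differences may be sampling noise.

6. Separate the two haplotypes before summarizing the neighboring host DNA. Otherwise, reads from the empty allele will blur any change associated with the insertion.

7. Report the profile as belonging to this single-copy integrant, together with the passage and the calling model. Methylation can change in culture and calls vary between models, so later comparisons need both details.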